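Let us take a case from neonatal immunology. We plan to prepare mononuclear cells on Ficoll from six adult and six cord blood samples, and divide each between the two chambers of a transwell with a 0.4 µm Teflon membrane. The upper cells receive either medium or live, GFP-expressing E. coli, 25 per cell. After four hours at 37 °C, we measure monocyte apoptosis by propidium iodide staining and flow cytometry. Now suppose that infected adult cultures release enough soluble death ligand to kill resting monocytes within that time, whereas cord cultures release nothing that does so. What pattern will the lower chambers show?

The lower cells share medium with the upper cells but cannot touch them. Soluble death ligands are only nanometres across and pass readily through 0.4 µm pores, so the question is whether anything else could create or conceal their effect.

Direct infection would require enough bacteria to cross to reach an appreciable share of the lower monocytes. E. coli is roughly 0.5–1 µm wide and about 2 µm long, so substantial passage through an intact membrane in four hours is unlikely. Any such leak would also appear as GFP-positive lower monocytes.

Endotoxin will cross and can activate the lower cells, but it does so in both groups and is not ordinarily a rapid killer of monocytes. It may promote survival and temper the response, although the stipulated killing activity gives no reason to expect abolition. Propidium iodide should be read as subdiploid DNA in permeabilised cells, since dye exclusion alone would undercount early apoptosis.

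The lower chambers beneath infected adult cells should therefore show more monocyte apoptosis than their medium controls, while those beneath infected cord cells should stay near their own baseline. Lower monocytes should be essentially GFP-negative in both, consistent with contact-independent bystander killing in the adult cultures only.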